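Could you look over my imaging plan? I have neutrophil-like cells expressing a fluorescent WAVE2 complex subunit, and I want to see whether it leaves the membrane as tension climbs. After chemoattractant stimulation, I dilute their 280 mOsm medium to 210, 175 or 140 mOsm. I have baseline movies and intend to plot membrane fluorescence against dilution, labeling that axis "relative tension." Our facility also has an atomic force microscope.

Using dilution as a stand-in for tension is common, but it assumes a proportional response that cells need not give. Stimulated HL-60 cells can absorb a drop to 140 mOsm with no detectable tension change, so your whole series could sit at baseline.

1. Extend the series to 70 mOsm. For starting volume V and target C, add V(280/C − 1) of water, holding chemoattractant steady.
2. Watch the fronts. If they persist, the cells are probably still compensating.
3. Record tether breakage forces in each cell beforehand and about five minutes afterward. Exclude multistep traces and tethers older than 15 seconds.
4. Plot fluorescence against apparent tension, F²/(8π²B), where F is tether force and B is about 2.7 × 10⁻¹⁹ J.
5. Adopt the gentlest dilution that consistently increases force. Confirm WAVE2 loss with a 40% radial stretch, using cells plated on pre-stretched substrate as controls.

Expect a response by 70 mOsm, but verify it yourself. Findings differ among labs, and the onset has not been pinned down.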